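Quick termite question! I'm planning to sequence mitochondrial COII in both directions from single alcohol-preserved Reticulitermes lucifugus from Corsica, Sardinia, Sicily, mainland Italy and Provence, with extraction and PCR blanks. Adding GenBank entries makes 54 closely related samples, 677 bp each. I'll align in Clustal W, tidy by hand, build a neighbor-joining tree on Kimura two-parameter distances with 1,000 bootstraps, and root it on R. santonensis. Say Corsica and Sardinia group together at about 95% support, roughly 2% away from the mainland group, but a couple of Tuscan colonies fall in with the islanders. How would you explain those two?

Let's start with what 2% means: about 14 differences in 677 bp. Could neighbor-joining have invented the grouping? At that divergence, repeated substitutions are rare and the Kimura correction is tiny. Parsimony or likelihood would use the same informative sites, so we might see shallow twigs move, but would hardly lose this split.

Could handling make a mainland termite look insular? Alcohol preserves DNA imperfectly, but damage gives failed PCRs or scattered errors, not a dozen island-specific bases. Shared alcohol or forceps could transfer DNA before the blanks enter the workflow, but a whole termite's mitochondria should swamp that trace, and substantial mixtures would show double peaks. Clustal and hand editing have little room to mislead us in an essentially gap-free coding sequence.

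So we take the two colonies at face value: they carry the Corsican–Sardinian maternal lineage, R. lucifugus corsicus, on the mainland. Tuscany faces Corsica across an archipelago, making natural dispersal by driftwood or during low sea levels plausible, as is transport in timber or plants. Haplotypes identical to island ones would favor recent arrival, while distinct Tuscan variants would suggest an older presence. COII alone won't settle the route or direction, and we'd need nuclear markers to detect interbreeding with mainland termites.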